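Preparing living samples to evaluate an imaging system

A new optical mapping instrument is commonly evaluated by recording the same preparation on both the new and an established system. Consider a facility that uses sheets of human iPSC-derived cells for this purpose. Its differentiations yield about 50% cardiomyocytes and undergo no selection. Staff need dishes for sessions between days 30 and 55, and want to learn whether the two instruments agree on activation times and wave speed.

It seems economical to hold a stock plate and seed dishes ahead of each session. However, unselected cardiomyocytes dissociated after approximately day 20 may no longer rebuild a continuous conducting layer. Their waves can fragment and vary between recordings, making sound instruments appear to disagree. The essential measure is therefore to seed every dish while the cells are young, however distant its session.

1. Choose one transfer day within days 12-18, after coordinated contraction begins. Day 15 allows some leeway. Reserve undissociated wells for comparison at each recording age.
2. Treat gently with TrypLE for about 5 minutes at 37°C, then plate onto Matrigel in RPMI/B27 with 10 µM Y-27632.
3. Maintain the sheets in those dishes until use, and for no fewer than 10 days. Dishes seeded on day 15 will wait 15 to 40 days.
4. On the established instrument, verify 1:1 capture and continuous wavefronts at 60 and 100 bpm. Slow pacing alone can miss faults, and normal staining or action potentials cannot demonstrate uniform spread.
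5. From the 100 bpm recording, extract calcium signals from two equal areas separated by at least 10 mm along the wave's path. Correlate them after aligning their first peaks. Values of 0.8-1.0 suggest uniformity, although noise lowers the score and the threshold needs calibrating against controls.
6. Check conduction velocity and maximum capture rate against the reserved wells.
7. Examine a pixelwise amplitude map, accepting sheets with branching, joined pathways and rejecting those with isolated patches.

This schedule derives from one laboratory's work with Wnt-modulation differentiation, and the reason for the age effect is unknown. A facility adopting a new line should compare transfers on days 14, 18 and 24 at a common mapping age. Other dissociation methods may behave differently, and purified or commercial cardiomyocytes often form good sheets when plated later.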